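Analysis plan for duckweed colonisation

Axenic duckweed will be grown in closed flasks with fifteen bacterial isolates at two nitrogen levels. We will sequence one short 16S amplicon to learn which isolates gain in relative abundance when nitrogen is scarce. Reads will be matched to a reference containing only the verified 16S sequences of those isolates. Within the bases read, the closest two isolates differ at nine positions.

Each read will be assigned directly to an isolate. Assignments of this kind become ambiguous when several references are identical across the sequenced bases. That is common in large unclustered databases, where most entries remain grouped with others even after six short regions are combined. In this experiment the fifteen inoculated isolates are the only candidates, and even the closest pair is separated by nine sequenced positions. The single amplicon therefore identifies every member of the community.

Reads will undergo routine primer removal, quality filtering, denoising and chimera removal. The resulting sequences will be matched to the fifteen-isolate reference, and plant organelle reads will be excluded as usual. Counts will be summed by isolate and expressed as proportions of the bacterial reads in each flask.

The flask will be the unit of replication. We will compare each isolate's relative abundance between nitrogen levels, adjusting for the fifteen comparisons. The results table will have one row per named isolate, giving its estimated change under low nitrogen and a confidence interval.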